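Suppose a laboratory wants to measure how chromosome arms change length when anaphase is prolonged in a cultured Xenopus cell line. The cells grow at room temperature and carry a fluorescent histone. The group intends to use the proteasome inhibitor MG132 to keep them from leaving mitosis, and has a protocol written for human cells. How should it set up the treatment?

Most people would copy the human protocol and add the drug as the chromatids separate. That works in U2OS and hTERT-RPE1 cells at 37°C, yet Drosophila S2 cells at 25°C exit anyway after 20 µM at onset, probably because inhibition builds slowly. For frog cells, this is a risk to check.

Let L be a cell's lead time, so that L = time of anaphase onset − time of dosing. If inhibition becomes sufficient before separation, the cell sticks in metaphase. If it comes too late, the cell exits. Anaphase arrest lies between these outcomes, and cells dosed together sample different values of L.

Therefore, mark many metaphase cells, dose them, film them alongside a vehicle dish, and plot outcome against L. Score entire movies for chromatids that stay separated and condensed after controls exit, since arrests can revert to a metaphase-like state.

Arrest at zero lead validates onset dosing. Exits followed by arrests at longer leads define a window. Metaphase arrests alone call for trying individual cells at onset, and no arrests suggest inactive or insufficient drug. Adopt the lead that this pilot supports.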